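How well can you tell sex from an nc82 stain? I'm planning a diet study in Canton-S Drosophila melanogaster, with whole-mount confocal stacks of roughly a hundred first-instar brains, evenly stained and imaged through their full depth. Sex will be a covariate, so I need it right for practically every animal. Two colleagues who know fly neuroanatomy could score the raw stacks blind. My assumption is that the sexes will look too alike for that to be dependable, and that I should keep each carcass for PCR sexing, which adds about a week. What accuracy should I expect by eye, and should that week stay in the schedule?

The nc82 antibody recognises Bruchpilot at presynaptic active zones, so the stacks mainly show neuropil shape. In adults that can reveal sex, for instance through the enlarged male antennal lobe glomeruli. Those differences largely develop during metamorphosis, however, and I would not expect a usable counterpart in first instars. Overall size is no substitute, since age and diet both influence it, and scoring by size could entangle the covariate with the treatment.

Could the stain show something besides synapses? An antibody that also bound a male-specific protein, or the dosage-compensated X chromosome, could mark sex in cell bodies long before anatomy diverged. Raw stacks through the full depth would preserve such a signal. But I know of no dependable cross-reaction of that kind for nc82, and I cannot plan around a mere possibility. Canton-S carries no sex-linked reporter, and the gonads, which offer a clue in larvae, are absent from a brain preparation.

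Even staining and expert, blinded scorers remove technical noise and bias, but they cannot supply a missing feature. Agreement between the two colleagues would not establish accuracy either, because both might follow the same irrelevant cue. PCR has its own weakness with such tiny carcasses, as a failed Y reaction can look female, but the customary autosomal control in each reaction deals with that.

I expect accuracy by eye to be near 50%, and I am fairly confident it will fall well short of practically every animal. I would keep the week and sex each carcass by PCR as planned.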